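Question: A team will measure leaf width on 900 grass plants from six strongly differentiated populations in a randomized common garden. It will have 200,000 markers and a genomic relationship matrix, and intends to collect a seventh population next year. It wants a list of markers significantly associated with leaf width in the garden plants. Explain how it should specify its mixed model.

Model answer: Diverged populations and a relationship matrix raise the question of whether ancestry belongs among the fixed effects. When the task is ranking individuals in an unsampled population, including it can reduce accuracy, probably through lost between-population information or badly extrapolated slopes. The evidence is inconsistent, so that task calls for an intercept-only default, checked by excluding populations one at a time.

That harm arises in predicting outside the training set. Here nothing is predicted for the seventh population, and the goal is to test markers in measured plants. Without correction, any marker whose frequency tracks population differences in leaf width could appear significant.

The team should therefore fit the conventional association model: block effects, leading principal components and the tested marker as fixed terms, plus a random polygenic term using the relationship matrix, with a threshold adjusted for multiple testing.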